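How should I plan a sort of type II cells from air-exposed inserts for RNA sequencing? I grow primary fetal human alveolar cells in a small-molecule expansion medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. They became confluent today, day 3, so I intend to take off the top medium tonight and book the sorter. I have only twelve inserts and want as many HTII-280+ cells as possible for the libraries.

Leave the top medium on tonight, because your yield depends on cells that have mostly yet to appear. HTII-280+ cells build up after confluence, and early air exposure leaves fewer of them. Feed both chambers until day 14, then air-lift in the same medium to mature the population, and book the sorter for days 21–28. If pressed, use one week submerged and one in air. Budget on roughly a tenth of cells being positive before sorting losses. The timing is not widely validated, so stain spare inserts on days 7 and 14.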